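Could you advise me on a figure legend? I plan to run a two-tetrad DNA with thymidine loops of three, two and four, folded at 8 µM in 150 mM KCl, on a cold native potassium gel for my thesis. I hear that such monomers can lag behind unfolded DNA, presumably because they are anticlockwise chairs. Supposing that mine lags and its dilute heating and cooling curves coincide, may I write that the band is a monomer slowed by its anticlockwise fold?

No, that claims too much. This DNA is indeed mostly monomeric when dilute and travels just behind unfolded strands, among multimers. However, the anticlockwise chair is confirmed only for loops of three, two and three. Even there, topology is only the likely cause, since strands might associate during electrophoresis. Support the solution assignment by checking for immediate imino signal loss in D2O, allowing for persistent multimer signals at NMR concentration. Then write: "The DNA is predominantly monomeric in solution at 8 µM in 150 mM KCl. Its slow migration may reflect a probable anticlockwise fold."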